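Dear student,

Read hastily, a mouse kidney's strong response to a salt-inducible kinase inhibitor seems to show how much those kinases control. But the drug can also raise parathyroid hormone in the blood, and some of the response probably belongs to that hormone.

Mirin sets a similar trap. It inhibits a nuclease, so reversed DNA replication forks that reappear under it are counted as saved from digestion. Some may instead be newly formed, because mirin also disturbs a competing pathway. Each drug's side action gets mistaken for its main one. Now to your plan.

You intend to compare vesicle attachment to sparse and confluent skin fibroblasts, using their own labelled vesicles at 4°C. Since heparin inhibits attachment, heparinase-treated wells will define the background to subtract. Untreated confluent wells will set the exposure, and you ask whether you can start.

Your background rests on attributing all of heparin's action to heparan sulfate. Heparin may have side actions too, such as masking other partners. You could end up subtracting a saturated "background" larger than your signal.

Heparan sulfate can restrict attachment even when heparin blocks it, and digested fibroblasts can bind two to three times more vesicles. The evidence across labs is inconsistent, so first compare mock and digested cells at both densities, staining to confirm removal. Set exposure on the digested wells, with capacity for five times control. Treat digestion as an experimental condition, and take your background from wells without vesicles.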